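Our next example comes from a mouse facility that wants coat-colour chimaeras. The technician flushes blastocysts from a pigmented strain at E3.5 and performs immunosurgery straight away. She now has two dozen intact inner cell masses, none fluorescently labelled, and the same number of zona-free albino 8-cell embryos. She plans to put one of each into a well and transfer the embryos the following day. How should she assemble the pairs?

She should bring each pair into firm contact, whichever way round it falls, and culture as usual. Orientation matters when an inner cell mass has reached about E4.5 and its primitive endoderm has sorted into a polarised layer. That layer must then touch the host, because if it faces outward it stays where trophectoderm belongs and the embryo fails before term. But notice her timing. These masses were isolated at E3.5 and used immediately, so there is no endoderm face yet. She needs no reporter, and her plan can produce live chimaeras.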